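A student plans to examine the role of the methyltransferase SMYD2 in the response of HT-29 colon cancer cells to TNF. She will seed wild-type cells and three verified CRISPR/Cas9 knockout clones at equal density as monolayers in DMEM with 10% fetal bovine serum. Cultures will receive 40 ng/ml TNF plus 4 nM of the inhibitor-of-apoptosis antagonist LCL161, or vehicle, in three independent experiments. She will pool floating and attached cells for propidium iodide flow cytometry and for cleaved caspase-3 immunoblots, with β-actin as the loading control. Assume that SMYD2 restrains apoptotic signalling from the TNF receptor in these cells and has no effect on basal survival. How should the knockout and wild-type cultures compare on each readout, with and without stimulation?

I start with what the additions do. LCL161 promotes cIAP loss and can provoke autocrine TNF, but all stimulated cultures receive it, and its solvent should be negligible. At 4 nM, I expect sensitisation to be partial, which may shrink the difference without reversing it. HT-29 cells can undergo necroptosis, but that generally requires caspase inhibition, which nothing here supplies.

Next I consider harvesting. Trypsin and pipetting can let propidium iodide into fragile cells, but gentle, matched handling should add little background, and pooling the floaters retains the dead cells. Caspases can cut actin, though probably too little to distort loading appreciably.

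Could growth on plastic create the difference? Both genotypes share that surface and have equal basal survival, so it limits extrapolation to tumours without undermining this comparison.

I therefore expect similarly low propidium iodide staining and little or no cleaved caspase-3 in all vehicle cultures. With TNF plus LCL161, all three knockout clones should show more positive cells and stronger 17/19 kDa cleaved caspase-3 bands than wild type, which should respond more modestly. Cleavage should precede dye uptake, so an early harvest may show the difference more clearly on the blot.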